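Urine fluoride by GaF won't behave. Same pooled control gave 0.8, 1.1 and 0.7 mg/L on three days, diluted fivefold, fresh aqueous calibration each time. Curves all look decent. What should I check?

My best bet is matrix suppression that changes as the tube ages. Fivefold diluted urine still contains plenty of chloride, which competes for gallium, and aqueous curves cannot reveal that.

In one run, measure the pool at fivefold, tenfold and twentyfold dilution, and compare a standard addition slope with the aqueous one. Higher corrected results on dilution, or a shallower addition slope, confirm suppression. Use the greatest dilution you can quantify and calibrate in pooled urine or by additions. Check that gallium is in good excess, around 100 µg per firing, and renew the zirconium coating or tube if urine peak shapes have changed.

Vaporise only hot enough to form GaF efficiently, typically 1300 °C. Extra heat increases phosphate's spectral overlap and lets calcium lower the signal, probably by forming CaF. If you run hotter, compare the pool and its spike recovery at both temperatures. Dilute further if dense background structure persists, since additions cannot correct overlap.

Next, suspect blanks or drift. Your whole spread is only 80 µg/L in the cup. Compare raw blanks and slopes across the three days, and run a blank and an independent standard every ten samples. If these wander too, try fresh reagents and standards, avoid fluoropolymer labware and lengthen the cleanout.

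Finally, the control may be uneven, since calcium phosphate sediment in thawed urine captures fluoride. Compare a well mixed portion with its supernatant. If they differ, freeze single-use aliquots, then warm and vortex before pipetting.

If variation between days stays above about 10%, switch to a fluoride electrode with 1:1 TISAB II, the standard method for urine.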